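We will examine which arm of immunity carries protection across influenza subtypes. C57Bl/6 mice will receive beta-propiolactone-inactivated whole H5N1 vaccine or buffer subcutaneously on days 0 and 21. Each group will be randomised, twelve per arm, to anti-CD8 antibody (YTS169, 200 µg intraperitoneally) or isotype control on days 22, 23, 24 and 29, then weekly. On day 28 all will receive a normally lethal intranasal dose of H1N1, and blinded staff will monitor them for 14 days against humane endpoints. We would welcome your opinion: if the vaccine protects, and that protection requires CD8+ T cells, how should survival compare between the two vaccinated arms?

Let's start with whether the antibody could run out and leave enough CD8+ cells in spleen and nodes to protect the mice. A mouse has roughly 30 million of these cells, each with around 100,000 CD8 molecules, giving us about 3 × 10^12 sites. One 200 µg dose contains about 8 × 10^14 antibodies, a few hundredfold excess, and we give three doses before challenge. Even a severalfold expansion after the boost would not use that up.

Next we compare the rates. YTS169 reaches lymphoid tissue well and typically removes the great majority of CD8+ cells within a few days, and we allow six. Survivors could expand after infection, but they would be coated with antibody and meet another dose on day 29. Lung-resident memory cells are harder to remove, but subcutaneous killed vaccine should establish few. To mask the effect, a remnant of perhaps a few percent would have to do nearly the whole job in the first week of infection, which is unlikely. We can confirm depletion in spare mice by staining spleen and lung with a non-competing CD8β antibody.

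We might also worry that the mice will make antibodies against this rat immunoglobulin and clear it. That takes roughly one to two weeks, so later doses could be less effective. However, rebuilding a depleted compartment takes weeks, while the outcome is largely settled five to nine days after challenge.

So, if protection requires CD8+ T cells, we expect clearly worse survival in the vaccinated, depleted arm. Most or all of the twelve vaccinated isotype controls should recover, probably after some weight loss. Most depleted mice should reach the humane endpoint, approaching the losses in the two buffer arms. Cross-reactive antibody or CD4+ cells might delay their decline or save a few, but the design should show the difference.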